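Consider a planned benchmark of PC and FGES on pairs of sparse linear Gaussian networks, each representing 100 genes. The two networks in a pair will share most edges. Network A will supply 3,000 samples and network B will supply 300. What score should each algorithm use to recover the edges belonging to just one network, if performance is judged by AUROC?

An edge's detection frequency f depends on both its presence and the sample size. An A-only edge should be frequent in A's resampled graphs and rare in B's, suggesting fA − fB.

Shrinking A to 300 lowers fA, which likely removes more signal than bias. Whatever the cause, AUROC doesn't improve. For B-only edges, fA is merely the term subtracted, and matching ties or wins.

Therefore score A-only edges by fA − fB from full-size bootstraps. Score B-only edges by fB − fA, bootstrapping B and repeatedly drawing 300 from A without replacement.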